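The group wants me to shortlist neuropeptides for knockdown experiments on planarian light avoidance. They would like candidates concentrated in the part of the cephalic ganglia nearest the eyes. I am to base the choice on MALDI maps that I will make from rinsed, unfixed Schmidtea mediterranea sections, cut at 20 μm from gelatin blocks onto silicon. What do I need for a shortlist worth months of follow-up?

The shortlist depends on placing signals within the ganglia, so I need to protect the anatomy first. Nitrogen and desiccator drying both crack these sections. I can't say whether that would skew a 50 μm map, but I don't want to draw boundaries across broken tissue. Supercritical CO₂ drying minimizes cracking, though that judgment comes from looking rather than counting, so I will arrange time on a dryer.

After 10 s in ice-cold 150 mM ammonium acetate and an immediate 30 s in pure isopropanol, the sections go into the chamber under 10 ml of pure isopropanol. Bone-dry liquid CO₂ enters slowly for 90 s, then normally for 30 s, followed by a 4 min purge. Next come 4 min above 1200 psi and 31 °C, a slow bleed to 550 psi, venting and matrix.

Preparation could remove or relocate peptides to an unknown degree, so faintness alone won't disqualify a candidate. I will shortlist those whose position repeats across animals in well-preserved, supercritically dried ganglia.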